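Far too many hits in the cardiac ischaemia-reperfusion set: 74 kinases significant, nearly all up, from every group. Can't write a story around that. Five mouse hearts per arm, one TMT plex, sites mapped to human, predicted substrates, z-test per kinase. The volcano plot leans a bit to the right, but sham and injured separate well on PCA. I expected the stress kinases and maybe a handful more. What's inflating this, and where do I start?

The rightward lean is your likeliest culprit. A kinase z-score grows with the square root of its substrate count, so a small global shift makes nearly every large predicted set significant if you test against zero. That shift can also separate the PCA. Plot z against set size first, since a steady rise points to this.

1. Check the centring. Compare channel medians, normalise, and test each kinase against the mean of all sites. If unenriched peptides shift too, suspect loading or blood and protein changes in injured tissue. If only phosphopeptides shift, it may be real or reflect time to freezing, so report it separately.
2. Reduce overlap between sets, since shared predictions let one signal light up many kinases. Keep top predictions for heart-expressed kinases, require a conserved residue in human, and count each site once. Check that overlap actually falls, as stricter cutoffs can raise it for GPS 5.0 tyrosine kinases.
3. Use mice as the replicates. The z-test treats correlated sites as independent, so try limma's camera with estimated correlation and Benjamini-Hochberg correction. Label permutation is a useful cross-check, though five per arm gives only 252 arrangements.

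If the list is still long, fall back on curated PhosphoSitePlus substrates and report families. Build the story around those backed by activation loop sites, checking p38, JNK and ERK first.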